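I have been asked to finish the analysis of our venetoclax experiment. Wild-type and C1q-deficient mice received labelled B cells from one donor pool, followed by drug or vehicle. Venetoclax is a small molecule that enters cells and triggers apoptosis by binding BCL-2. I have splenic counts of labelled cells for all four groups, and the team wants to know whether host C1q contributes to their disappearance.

I should compare the genotypes directly, using the four groups we have. For each treated mouse, I will calculate depletion as 1 − (labelled-cell recovery / mean vehicle recovery for that genotype). Then I will report the difference between genotypes with a confidence interval that includes the uncertainty in the vehicle means.

I would need more if the drug had to form complexes with circulating IgG, as protein A does. Lifelong loss of an immune gene can alter the amount and subclass mix of antibody, so weaker depletion could then reflect poorer complexes. In that case I would give both strains the same polyclonal IgG before challenge and see whether the gap survived.

Venetoclax, however, binds its target inside the cell without help from antibody. Different IgG pools have no complexes to alter here, and supplemented groups would spend mice for no purpose.

Clearly lower depletion in the knockouts would support a contribution from C1q. Similar depletion, with a narrow interval, would mean that C1q is not required under these conditions.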